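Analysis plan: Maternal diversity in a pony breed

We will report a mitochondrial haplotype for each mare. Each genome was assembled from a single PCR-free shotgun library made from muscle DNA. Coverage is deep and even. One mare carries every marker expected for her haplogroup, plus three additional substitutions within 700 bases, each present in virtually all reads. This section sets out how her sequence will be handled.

A hasty decision to label this genome a mosaic would discard a well-supported haplotype and understate the breed's diversity. Clustered variants point to a sample exchange when a genome is joined from separately amplified fragments and the lineage switches at their boundaries. Either side can then be foreign, and both need retesting from the original extract.

This mare's sequence came from one shotgun library. The 700-base stretch never occupied a tube of its own, so it could not have been exchanged separately from the rest. Re-amplifying it alongside another region to find which belongs to her is unnecessary.

We will apply the same checks as for every other mare, examining base quality, mapping quality, support on both strands and allele fractions. The routine screen for contamination and nuclear copies also applies. If the three calls pass, we will record them as private variants, retain her haplogroup assignment, and include the full sequence in the haplotype counts and diversity estimates.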